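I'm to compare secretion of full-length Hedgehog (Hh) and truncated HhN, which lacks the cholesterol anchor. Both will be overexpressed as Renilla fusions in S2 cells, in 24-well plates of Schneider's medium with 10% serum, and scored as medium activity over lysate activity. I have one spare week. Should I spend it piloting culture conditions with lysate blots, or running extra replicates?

Uneven transfection is the obvious worry, but dividing by each well's own lysate largely handles that.

What bothers me more is asking cells for far more product on their normal rations. Whichever ingredient runs out first then sets the output, and the protein gets the blame. In E. coli, an antibiotic-building enzyme engineered to take a different building block can look like a failure simply because the host supplies so little of that block.

My building block is cholesterol. Hh consumes it in cleaving itself, and insect cells can't make any. Uncleaved precursor would stay inside and swell the lysate signal, while HhN skips the reaction. I'd credit the exaggerated gap to the anchor, and replicates would only make me surer.

So I'll pilot. Complete medium can leave overexpressed Hh short of cholesterol, and adding it raises cleavage and secretion without raising HhN secretion. I'll try a water-dispersible concentrate at 0, 0.5×, 1× and 2×, for five days after transfection and throughout induction. On blots, I'll compare the processed band near 56 kDa with the precursor near 80 kDa. Both constructs will then get the lowest dose at which the processed fraction plateaus and cells stay healthy.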